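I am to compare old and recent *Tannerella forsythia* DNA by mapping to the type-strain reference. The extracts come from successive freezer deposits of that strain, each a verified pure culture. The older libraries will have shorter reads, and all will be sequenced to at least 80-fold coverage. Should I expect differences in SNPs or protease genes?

Uneven read length is the obvious worry, but at this depth I can trim everything to match and still call variants.

I am comparing periods through whatever a reference happens to catch. That misleads when the catch includes different populations in changing proportions, because turnover then passes for change within one population. In ancient calculus, *Candidatus* Tannerella abscondita maps to *T. forsythia* while lacking prtH and forsylisin, so the bacterium seems to have gained virulence later.

For that to happen, a second species must be in the tube. Mine each hold a pure culture of the reference strain itself, so identity is already settled. I will map directly and call variants as usual. I expect few SNPs and essentially the same genes, and will read well-supported differences as changes within the strain.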